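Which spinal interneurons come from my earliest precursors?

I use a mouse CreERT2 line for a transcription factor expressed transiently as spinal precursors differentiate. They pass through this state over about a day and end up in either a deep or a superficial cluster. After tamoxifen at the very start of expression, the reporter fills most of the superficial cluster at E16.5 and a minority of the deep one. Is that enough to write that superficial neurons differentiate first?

No, because the opposite order could produce the same picture. One dose can drive recombination for 24 hours or more, covering your whole period. If the driver gets stronger over that day, late precursors can label more completely even as drug levels fall. The bias can be severalfold, enough to reverse your conclusion.

Use the start of labelling to separate the groups. Cells that have already lost CreERT2 when the drug arrives escape labelling, so the early cluster is the one that drops out first as you postpone the dose.

1. Check driver strength. Collect early and late embryos at the same interval after dosing, stain them side by side for the oestrogen receptor domain, and measure nuclear signal under identical imaging. An increase suggests late bias. The connection is correlative, and your driver may not rise at all.

2. Time the activity. Look for nuclear Cre and the recombined allele by PCR in the hours after gavage. Also dose before the gene turns on. Any drug-dependent label shows that activity persisted at least across that gap.

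3. Restrict matings to two hours and stage companion litters by morphology. Expect some spread even so.

4. Dose different litters at steps of about four to six hours, through and beyond the expression period. Spend most of your animals here.

5. At E16.5, when both clusters are recognisable, divide labelled neurons by total neurons in each, using independent markers. Compare the clusters within each cord. If deep label vanishes while superficial label remains, the deep neurons went first.

6. If you need selective access to the early cluster, use a gene that the other lineage does not express, and check exclusion after both have formed.

Dosing a day ahead in the hope that the drug clears in time may leave you with very few labelled cells. Neither that nor reducing the dose is an established way to exclude late precursors.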